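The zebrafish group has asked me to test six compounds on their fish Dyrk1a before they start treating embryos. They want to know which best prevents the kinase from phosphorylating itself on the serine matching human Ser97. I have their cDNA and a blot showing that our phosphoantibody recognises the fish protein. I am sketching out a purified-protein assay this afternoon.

My main problem is obtaining protein that starts unmarked and can still react. In mammalian DYRK1A this happens once, during folding, and phosphatase-treated mature enzyme won't repeat it. Cold-expressed wild type won't respond either, probably for lack of earlier activation-loop phosphorylation. The solution there is Y319E or Y319D expressed at about 6 °C. I can't assume that transfers to fish, so I'll check.

First I'll align the proteins and put glutamate or aspartate at the Tyr319 counterpart. I'll preserve the Tyr321 counterpart, since acidic residues there make DYRK1A aggregate. Each construct gets GST at the N terminus and Twin-Strep at the C terminus.

I'll induce cold-shock vectors in E. coli with 1 mM IPTG for 24 hours at 6 °C, with warmer cultures for comparison. Purification stays cold, through Strep-Tactin and onto glutathione beads, where the protein remains. I won't add phosphatase.

Each reaction needs 0.5 pmol kinase in 100 µl containing 5 mM MOPS pH 7.2, 2.5 mM β-glycerophosphate, 5 mM MgCl₂, 1 mM EGTA, 0.4 mM EDTA and 2 mM TCEP. I'll run the variants beside wild type, with and without ATP, and keep a soluble one that gains the phosphoserine and retains normal peptide activity. A band shift alone won't count.

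Then I'll work at 37 °C, giving compound 30 minutes in 1% DMSO, BSA at 0.1 mg/ml another 30, and 100 µM ATP two hours. After SDS-urea elution, I'll blot for the phosphoserine, phosphotyrosine and total kinase. Activity is (compound − no ATP)/(vehicle − no ATP), fitted with a four-parameter logistic curve. The tyrosine and peptide readouts will tell me whether inhibition is selective.

Finally, since the mimic is probably imperfect, I'll add the best compounds before cell-free translation of wild-type fish kinase, expecting only a small fraction to become phosphorylated.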